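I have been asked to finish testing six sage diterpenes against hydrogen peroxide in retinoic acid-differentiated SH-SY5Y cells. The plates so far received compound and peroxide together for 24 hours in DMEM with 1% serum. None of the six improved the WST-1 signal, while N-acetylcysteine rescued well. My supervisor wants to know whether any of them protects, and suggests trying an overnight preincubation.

I should change the medium before the timing. DMEM with 1% serum can hide protection that appears in Neurobasal without pretreatment. N-acetylcysteine works in both, so its rescue cannot validate these negatives.

A day before dosing, I'll move half the cultures into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. I'll titrate peroxide to matched injury in each medium, then repeat the simultaneous additions. The evidence rests on carnosic acid in one laboratory, so I'll include it at 5 µM and test the compound-by-medium interaction myself. Meanwhile, all six remain candidates.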